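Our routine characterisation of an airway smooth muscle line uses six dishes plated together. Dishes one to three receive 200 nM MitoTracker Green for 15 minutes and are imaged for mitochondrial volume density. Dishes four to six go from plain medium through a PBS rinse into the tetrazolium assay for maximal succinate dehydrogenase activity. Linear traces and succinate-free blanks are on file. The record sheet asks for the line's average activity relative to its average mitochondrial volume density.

Use the measured rates as they stand. MitoTracker Green can suppress activity in cells stained before the assay, but these rates come from dishes that received no dye.

1. Subtract the succinate-free slope, because background reduction also produces colour.
2. Divide the net optical density change per minute by 26,478 M⁻¹ cm⁻¹ and by path length in centimetres to obtain the formazan production rate.
3. Divide the mean rate by the mean volume density to allow for mitochondrial content.
4. Report a population value, because different cells supplied the two measurements.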